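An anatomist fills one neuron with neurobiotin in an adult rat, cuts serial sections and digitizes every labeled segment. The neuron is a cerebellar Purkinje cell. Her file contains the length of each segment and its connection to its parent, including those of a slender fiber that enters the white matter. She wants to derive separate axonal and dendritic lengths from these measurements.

Assign the slender fiber and its branches to the axon, and everything else to dendrite. Tracer enters both compartments, so total process length is T = D + A, where D is dendritic and A is axonal length. Subtracting one axonal tree, A₁, leaves D + (A − A₁). This overestimates D when further axons arise independently, as they may in vasopressin magnocellular neurons, where each process needs classifying by its entire course. A Purkinje cell has a single axon, whose tree includes its recurrent collaterals. Therefore A = A₁, and D = T − A₁.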